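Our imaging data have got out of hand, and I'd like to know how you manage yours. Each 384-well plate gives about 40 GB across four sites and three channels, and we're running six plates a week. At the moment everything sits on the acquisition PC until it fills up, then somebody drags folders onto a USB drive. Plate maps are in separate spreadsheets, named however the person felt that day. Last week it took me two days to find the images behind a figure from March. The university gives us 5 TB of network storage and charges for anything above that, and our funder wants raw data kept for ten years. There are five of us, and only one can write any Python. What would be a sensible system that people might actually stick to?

I'd use one plate ID for everything, automatic nightly copying and a cheap archive. You generate about 12 TB a year, so your free 5 TB holds only five months of images.

1. Give each plate an ID, such as P0142, from one shared register recording date, owner, project, experiment and archive location. Write it on the plate and use it as the acquisition name.

2. Use one plate map template, with a row per well for cells, treatment and dose. Save it as a CSV under that ID, beside the images.

3. Have your Python person schedule a nightly copy to the network with rclone or Robocopy, verify checksums and email anyone whose map is missing. Raw folders become read-only, and analysis goes elsewhere. Teach a second person to run it.

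4. Keep about three months of images on the network, roughly 3 TB, along with all maps, pipelines and results.

5. Archive every plate in two places before clearing it. Ask IT about tape or cold storage, which is usually much cheaper than live storage, and budget for about 125 TB per copy after ten years. If they have none, a deep cloud archive plus a lab NAS works, but check retrieval fees. Test a restore twice a year.

6. Keep a small text file beside every figure listing plate IDs, wells and the analysis version. That would have saved your two days.

Check whether you need all those pixels, too. For counts and intensities, 2 by 2 binning at acquisition cuts the volume fourfold, and lossless compression often saves another third or more. OMERO is worthwhile if the university already hosts it, but is a lot for one coder to maintain. Published datasets can go to the BioImage Archive for free.

Start with new plates on Monday. Copy the USB drives into the archive as they are, since they may be your only copies, and catalogue only what supports a paper.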